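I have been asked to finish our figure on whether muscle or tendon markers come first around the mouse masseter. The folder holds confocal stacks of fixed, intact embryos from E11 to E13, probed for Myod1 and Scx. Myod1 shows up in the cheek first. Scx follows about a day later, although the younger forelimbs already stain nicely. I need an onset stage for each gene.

I cannot trust those empty cheeks yet. Whole mounts can miss weak facial Scx and create a false lag, and neither bright limbs nor extra probe rules that out. I will freeze unfixed heads, section serially through the cheek, fix on the slide, and run hybridization chain reaction (HCR) for both genes. Starting with the supposedly negative stages, I will go younger until signal no longer exceeds adjacent no-probe controls, checking several embryos each time. Evidence for this detection problem is narrow, so my sections must decide. A tie leaves the order unresolved.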